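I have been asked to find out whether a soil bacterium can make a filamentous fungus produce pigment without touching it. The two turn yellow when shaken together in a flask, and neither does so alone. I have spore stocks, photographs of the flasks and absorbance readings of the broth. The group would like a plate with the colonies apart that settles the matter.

Most people would spot both partners on minimal agar, and that was my first thought. But even minimal medium grows a mat so thick that induction barely shows, perhaps because each cell gets too little inducer. I could wrongly conclude that contact is required.

I need thin mycelium, so I will pour agar containing salts but no added carbon or nitrogen. I will cut two 15 mm wells, fill each with an agar medium suited to one partner, and inoculate these plugs. The fungus should then spread sparsely from its food. I will try several gaps and watch for about a week for colour on the side facing the bacterium. If it is faint, I will thin the fungus further.

Could hunger alone cause colour? A plate without the bacterium will tell me, so I need not enrich the agar. I will also enclose the bacterium in dialysis tubing to exclude stray hyphae, and confirm the products by LC-MS. Support for this layout is qualitative and limited to one pairing, so I will run uniform plates alongside.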